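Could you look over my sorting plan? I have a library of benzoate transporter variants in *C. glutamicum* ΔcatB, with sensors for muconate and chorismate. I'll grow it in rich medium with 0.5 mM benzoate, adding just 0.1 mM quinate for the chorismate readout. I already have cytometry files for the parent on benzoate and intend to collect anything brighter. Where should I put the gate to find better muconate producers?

Set the gate using parent cells given the library's exact mixture, after testing whether the two feeds interact. Although your strain cannot turn quinate into muconate, your dose can amplify its benzoate response. Ordinary cells could therefore pass a gate drawn from your existing files.

First, grow biological replicates of the parent with no supplement, benzoate, quinate, and the mixture. Record growth and both channels, and confirm that the benzoate dose leaves the sensor unsaturated.

Next, take the mean muconate signals and work out E = (mixture − quinate)/(benzoate − unsupplemented). Independent feeds give 1. I expect a higher value even if quinate alone looks blank, but you must measure how much higher. Try lower quinate doses and a strain with only the muconate sensor too.

If you need independent readouts, delete qsuB. It directs quinate carbon into protocatechuate and is required for the boost. Rerun the four conditions and recalibrate both sensors, because the chorismate response will probably rise.

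Finally, check your sorted clones by LC-MS. Extra brightness does not establish extra muconate.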